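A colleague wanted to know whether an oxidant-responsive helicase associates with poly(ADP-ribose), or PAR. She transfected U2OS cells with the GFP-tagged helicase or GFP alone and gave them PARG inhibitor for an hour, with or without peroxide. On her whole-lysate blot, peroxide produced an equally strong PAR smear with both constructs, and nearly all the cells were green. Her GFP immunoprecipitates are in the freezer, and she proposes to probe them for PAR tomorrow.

Her plan is sound. This assay becomes misleading when the overexpressed protein suppresses PAR formation, as excess CHD6 does, leaving little to co-precipitate despite PARG inhibition. Her lysates show that cells carrying the helicase make as much polymer as the controls, so the ligand was available. She should run the precipitates beside their inputs, probe for PAR, and confirm recovery with a GFP antibody. PAR that comes down with the fusion but not with GFP alone would support association, although another protein could be bridging the two.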